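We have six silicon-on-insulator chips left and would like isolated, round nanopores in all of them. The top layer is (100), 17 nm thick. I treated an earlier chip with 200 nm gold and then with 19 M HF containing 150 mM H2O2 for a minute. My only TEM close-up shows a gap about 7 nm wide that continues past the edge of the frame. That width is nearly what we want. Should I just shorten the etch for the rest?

Zoom out on that chip first, because the gap is probably part of a slit. At your peroxide level, large particles can move laterally for micrometers while the cut stays under 10 nm wide. The buried oxide likely stops downward progress while spare oxidant keeps the reaction going, which the bulk preference for HF-rich baths does not account for. A shorter etch leaves that cause in place.

1. Reduce the peroxide to roughly 20 mM at the same HF strength. Just before use, combine water, 49% HF and 30% H2O2 in a 160:320:1 volume ratio.
2. Treat one chip with 10–20 µL for about 60 seconds, with its backside oxide protected. Follow full HF precautions, as minor skin exposure can be deadly.
3. Examine SEM views several micrometers across. The recipe rests on limited evidence, so be ready to halve the peroxide again if slits persist.
4. Look for circular undercuts of 200–300 nm by differential interference contrast. Occasional surface tracks are acceptable.
5. Verify diameters near 4–5 nm by TEM, then process the other five.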